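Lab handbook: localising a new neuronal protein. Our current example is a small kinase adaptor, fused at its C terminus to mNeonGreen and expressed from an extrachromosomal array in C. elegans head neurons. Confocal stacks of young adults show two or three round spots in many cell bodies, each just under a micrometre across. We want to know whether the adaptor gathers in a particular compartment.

1. Image mNeonGreen alone, matching promoter, expression, neurons and age. Although monomeric in vitro, it can form largely immobile foci in these cell bodies.
2. Rebuild with monomeric EYFP (A206K), which stays diffuse. Compare both fusions at similar, preferably single-copy, expression to separate tag from dose.
3. Do not rely on lowering expression or switching termini, because weaker foci persist at single copy and need no partner.
4. Report possible tag aggregates until the spots survive the swap, are absent with tag alone and match a marker. Evidence on endogenous fusions is lacking, so check each.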